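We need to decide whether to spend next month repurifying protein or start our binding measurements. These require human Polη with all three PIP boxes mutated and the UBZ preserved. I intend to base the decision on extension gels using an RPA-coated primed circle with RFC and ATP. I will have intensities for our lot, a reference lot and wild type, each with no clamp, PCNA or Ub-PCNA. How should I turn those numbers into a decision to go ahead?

Do not schedule a repurification because the clamps reduce the mutant's extension. Both do so with good protein in this system, because the UBZ cannot yield net stimulation unless a PIP box remains. Insisting on an unchanged signal could cost you the month for nothing.

For each lot, divide the clamp signals by its own no-clamp signal at the same enzyme concentration, checking that the baseline can reveal a decrease. Expect ratios above one for wild type and below one for the mutant. Then compare your lot's basal activity with the reference.

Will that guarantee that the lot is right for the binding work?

No. The pattern proves neither identity nor purity, so check those separately. It does mean that the decrease gives you no grounds for rejection.

If wild type fails to rise, sort out the assay. If the mutant stays level or rises, verify the protein and conditions before discarding it. With the expected pattern, normal basal activity and satisfactory identity and purity checks, start the binding measurements.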